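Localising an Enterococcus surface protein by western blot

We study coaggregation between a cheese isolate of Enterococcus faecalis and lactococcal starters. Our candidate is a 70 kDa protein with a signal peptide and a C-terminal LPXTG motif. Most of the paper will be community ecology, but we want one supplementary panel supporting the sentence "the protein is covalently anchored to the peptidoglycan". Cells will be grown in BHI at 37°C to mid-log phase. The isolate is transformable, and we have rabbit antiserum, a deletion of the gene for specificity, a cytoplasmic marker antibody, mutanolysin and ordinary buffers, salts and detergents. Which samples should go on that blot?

It helps to picture where an anchored molecule ends up during sample preparation. Once sortase has joined it to peptidoglycan, it belongs to an insoluble network that cannot enter a gel until the wall is cut. The familiar mutanolysin digest in sucrose would free it, but would also free proteins that were merely stuck to the wall or lying beneath it. That supports "wall-associated", whereas your sentence needs the protein to resist boiling SDS and then be released by wall digestion.

There is a catch if you simply boil whole cells. Enterococcal walls can survive as closed bags, retaining unattached proteins that mutanolysin later lets out. Breaking the cells before extraction gives those proteins an exit, and your cytoplasmic marker will show whether they left.

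Autolysins and gelatinase could shed some protein into the BHI, but you aren't claiming that every molecule stays attached, so a medium lane adds little. Hot SDS should also inactivate them before the digest. Since the isolate is transformable, you could make an LPXTG mutant, but that tests which sequence directs attachment, which goes beyond your sentence.

I would therefore break wild-type and deletion cells mechanically, boil the insoluble material in 4% SDS, repeat the extraction, and wash thoroughly with water so that residual detergent cannot disable the mutanolysin. Split each wall preparation, incubate with or without enzyme, then spin and keep the supernatants. Load six lanes at matched cell equivalents: wild-type first SDS extract, final SDS extract, mock digest and mutanolysin digest, followed by the deletion's first extract and mutanolysin digest. Probe with both antibodies.

You want specific signal in the wild-type digest, essentially none in the final extract or mock, and the marker confined to the first extract. Expect a smear or ladder running upward from the mature protein, because wall fragments remain attached. I'm confident that pattern, together with the motif, would justify your wording.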